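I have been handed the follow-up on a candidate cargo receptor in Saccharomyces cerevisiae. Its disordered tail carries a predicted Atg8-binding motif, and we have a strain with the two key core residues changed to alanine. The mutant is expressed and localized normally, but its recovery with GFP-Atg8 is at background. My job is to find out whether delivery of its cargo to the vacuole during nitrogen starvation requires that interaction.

Before using this strain, I should ask whether the pull-down is enough to call the mutant binding-deficient. It would fall short in mammalian cells, which have six ATG8 paralogs. There, a double-alanine mutant can lose LC3B, hold on to most of the others and keep working. I would then want a short deletion of the core and its C-terminal flank alongside it, with both tested against all six.

But this is budding yeast, which has a single Atg8. The bait we used represents the entire family, and binding to it is gone. No untested paralog is available to compensate, and removing more of the tail would only risk damaging something else.

I will go ahead with the existing mutant. I will starve it beside the wild type and the receptor knockout, then follow delivery of GFP-tagged cargo by blotting for free GFP, using independent cultures. If the mutant resembles the knockout, that supports a requirement for Atg8 binding. If it resembles wild type, the interaction we measured is probably dispensable under these conditions.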